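Can delivering a drug do the drug's work for it? Cells infected with Chlamydia accumulate methyl marks on their histones, the proteins that package DNA. Changing the medium to add a compound partly suppresses those marks, possibly by replenishing cofactors for the enzymes that erase them. Even solvent-only wells lose signal, leaving less for the compound to remove. Any delivery step that imitates a treatment can make it look weak.

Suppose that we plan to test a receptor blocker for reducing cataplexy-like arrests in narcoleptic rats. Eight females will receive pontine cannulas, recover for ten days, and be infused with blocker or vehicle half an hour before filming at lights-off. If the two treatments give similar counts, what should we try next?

As with the medium change, the control includes a substantial disturbance, which could take away the very thing being measured. Cannulation and infusion correspond to refeeding, and arrests to the methyl marks. If the rats scarcely have arrests on vehicle, a useful blocker will seem inactive, and a higher dose will fare no better.

Limited evidence from narcoleptic mice shows that this procedure can cut arrests by about 95%, to fewer than one in three hours, although intraperitoneal saline leaves them near baseline. Stress may be responsible. In rats the loss is only a suspicion, so the next experiment should measure it. Film a few new animals before surgery, after recovery without infusion, and after vehicle. Until then, allow for a control rate near zero, which could expose a large increase but hardly any decrease. If the count does collapse, pilot habituation or remote infusion, neither yet validated, and retest the blocker only once vehicle sessions contain enough arrests.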